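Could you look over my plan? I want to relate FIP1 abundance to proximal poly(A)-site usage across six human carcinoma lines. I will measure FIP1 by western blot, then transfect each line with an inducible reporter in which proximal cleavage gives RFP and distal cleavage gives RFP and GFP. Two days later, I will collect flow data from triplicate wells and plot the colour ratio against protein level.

Your plot depends on the spread between lines, and transient transfection is liable to compress it. It does so between HepG2 and HeLa, so a flat trend could lead you to dismiss FIP1 wrongly. Plasmid chromatin or elongation rate may be responsible, or perhaps transfection stress or surplus copies overload processing. Whichever proves right, piggyBac integration gives a clearer difference in that pair.

1. Move the reporter into a selectable piggyBac vector, and make a matching control without the proximal site.
2. Co-transfect each with transposase into all six lines, making independent pools to reveal insertion and selection effects.
3. Begin selection after a day. Continue for at least 4 days, until a no-transposase control has died.
4. Induce for 24 hours and record log2(RFP/GFP) in live cells showing both colours. Higher values indicate more proximal cleavage.
5. Check the order of the lines against endogenous isoform ratios by RT-qPCR. The reporter's spread is not a measure of the endogenous spread.

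Plot FIP1 against the integrated values once that order is confirmed.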